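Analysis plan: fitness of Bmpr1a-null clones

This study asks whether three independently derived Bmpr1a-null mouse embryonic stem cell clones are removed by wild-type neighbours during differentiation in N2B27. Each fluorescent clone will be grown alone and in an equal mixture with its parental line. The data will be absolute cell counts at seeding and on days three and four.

Dense seeding can conceal elimination, probably by exhausting the extracellular proline needed to repress the mutants' protective stress response. We will therefore pilot 10,000, 20,000 and 40,000 total cells/cm², with density-matched monocultures and daily changes of medium containing 0.2 mM proline. The endpoint is 1 − (mutant fold expansion in coculture / mutant fold expansion alone). The main experiment will use whichever density maximises this while monocultures stay healthy. Weak elimination will prompt sparser seeding first. Because findings vary among laboratories, the analyst must verify the density trend for each clone.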